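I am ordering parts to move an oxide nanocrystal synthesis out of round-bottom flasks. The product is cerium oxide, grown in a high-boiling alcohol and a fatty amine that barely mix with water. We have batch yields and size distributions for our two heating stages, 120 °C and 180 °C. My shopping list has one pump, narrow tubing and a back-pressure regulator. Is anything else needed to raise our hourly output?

Buy a second pump channel and a tee, and hold off on the regulator. Your organic feed will obstruct the hot line if it travels alone. The remedy is a stream of water that turns to steam, apparently driving droplets of reaction liquid through the reactor. A regulator could suppress the very boiling you want.

Keep the tee outside the baths, and supply it with precursor at 2 mL/min and water at 1.5 mL/min. Use 1 mm bore fluoropolymer, allowing 3 m for each temperature and another 3 m for cooling. Anchor the free end in a vented collector, shielded inside a hood. Recover the solid from the bottom layer and rinse it with ethanol and cyclohexane.

Tune the lengths by yield rather than matching your flask times, and use a tracer if you need the actual transit. Output can be around twentyfold that of a small flask, with uniform but bigger crystals. Support comes only from cerium acetate in benzyl alcohol and oleylamine, so check your own sizes and watch for declining output over time.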